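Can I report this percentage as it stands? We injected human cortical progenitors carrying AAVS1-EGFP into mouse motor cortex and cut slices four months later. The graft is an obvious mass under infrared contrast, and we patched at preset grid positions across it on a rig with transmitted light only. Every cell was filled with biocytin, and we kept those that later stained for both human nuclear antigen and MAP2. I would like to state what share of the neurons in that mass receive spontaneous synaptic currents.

Yes, you can. Percentages like this become doubtful when fluorescence decides which cells get recorded. EGFP can switch off as progenitors become neurons, even at AAVS1, so aiming at green cells may skip the mature, well-connected ones.

You chose cells by position under transmitted light and established their identity by staining. A neuron that had lost its EGFP was just as eligible as one that had kept it. Divide the cells with currents by all confirmed human neurons recorded in each mouse, and report the estimate with its uncertainty across animals.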